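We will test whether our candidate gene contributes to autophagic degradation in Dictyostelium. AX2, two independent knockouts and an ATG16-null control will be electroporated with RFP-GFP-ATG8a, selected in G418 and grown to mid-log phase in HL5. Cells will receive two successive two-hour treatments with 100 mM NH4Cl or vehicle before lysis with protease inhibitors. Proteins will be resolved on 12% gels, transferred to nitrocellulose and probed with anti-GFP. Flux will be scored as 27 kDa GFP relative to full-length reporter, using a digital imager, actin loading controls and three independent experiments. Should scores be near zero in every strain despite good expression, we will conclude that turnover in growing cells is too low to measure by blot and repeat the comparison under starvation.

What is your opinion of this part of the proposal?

This assay depends on the reporter reaching lysosomes and leaving a stable fragment of the size being scored. The fallback conclusion is sound only if active autophagy would reliably produce that fragment.

The ammonium chloride dose looks high enough to block degradation, but Dictyostelium lysosomes are unusually acidic, and repeated treatment in this range should slow proteolysis enough to preserve GFP that would otherwise disappear. It is therefore a sensible choice. Growth in HL5 is also reasonable, since growing cells carry out basal autophagy. A 12% gel and nitrocellulose suit a 27 kDa protein, and the inhibitors and ATG16-null strain guard against mistaking nonspecific cleavage for flux.

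The reporter is a more serious concern. GFP sits between RFP and ATG8a, so releasing it at 27 kDa requires cleavage on both sides. Removal of ATG8a alone leaves an RFP-GFP product of roughly 55 kDa. Whether that is processed further depends on the linker, and partial inhibition of lysosomal proteases could favour its persistence. Autophagic delivery could then be substantial while the chosen score stayed near zero.

None of the controls would expose this. Full-length reporter demonstrates expression and antibody recognition, actin demonstrates loading, and the ATG16-null strain should lack free GFP anyway. If AX2 also scores zero, nothing shows that the measurement can distinguish working autophagy from its absence. Starvation would retain the same cleavage requirement, so it could repeat the failure or divert attention from a real defect during growth.

There is thus a credible risk of mistaking a reporter limitation for low turnover, although its likelihood is uncertain without knowing how this linker behaves. Keep the comparison, with two precautions. Image the whole lane and score any ATG16-dependent product near 55 kDa alongside free GFP. If AX2 still shows no cleavage, test a single-GFP cytosolic cargo, such as GFP-PgkA, in growing AX2 and ATG16-null cells under the same treatment before concluding that turnover is too low to measure and moving to starvation.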